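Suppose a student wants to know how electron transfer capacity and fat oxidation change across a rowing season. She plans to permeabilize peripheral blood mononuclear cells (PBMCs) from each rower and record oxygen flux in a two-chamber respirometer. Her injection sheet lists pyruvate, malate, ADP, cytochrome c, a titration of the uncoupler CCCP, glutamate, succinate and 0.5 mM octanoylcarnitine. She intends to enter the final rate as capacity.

**1. Why might her final rate be the wrong number to enter?**

In permeabilized human PBMCs, flux can drop when octanoylcarnitine follows uncoupling. The plateau with the most substrates may therefore sit below the one before it, and she would credit the rower's cells with less capacity than they have.

**2. Does she need to demonstrate a drop before changing her sheet?**

No. Although the size and frequency of the drop are unsettled, she loses very little by skipping the injection. She should stop after succinate and report that plateau as capacity on pyruvate, malate, glutamate and succinate.

**3. How can she still learn about fat oxidation?**

She should put part of the same sample in the other chamber and run it without uncoupler. After 1 mM ADP and 0.1 mM malate, she reads a baseline. She then adds 0.5 mM octanoylcarnitine followed by 10 µM cytochrome c and reads the flux again. The second reading minus the baseline is the value to record for each rower.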